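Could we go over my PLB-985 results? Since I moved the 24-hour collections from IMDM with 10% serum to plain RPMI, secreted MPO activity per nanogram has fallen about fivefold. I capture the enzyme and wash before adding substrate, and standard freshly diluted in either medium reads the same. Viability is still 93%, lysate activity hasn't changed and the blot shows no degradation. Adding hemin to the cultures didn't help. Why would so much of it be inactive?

Most likely the MPO is secreted active and then inactivated by peroxide during the 24 hours in the medium, which catalase in the culture should largely prevent. Your switch removed both the pyruvate in IMDM, which scavenges peroxide, and serum proteins that restrain MPO or absorb its oxidants. Peroxide from the cells or from light-exposed medium can then drive the enzyme to damage its own haem. That would leave the antigen intact, survive washing and resist hemin rescue. Your freshly diluted standard only excludes immediate assay interference.

The next possibility is that dilute MPO simply loses activity without carrier protein. Less likely, serum withdrawal has shifted secretion towards haem-free precursor or away from mature granule enzyme. Unchanged lysate activity doesn't exclude that, because stored MPO dominates the lysate.

To separate these, incubate standard at your usual sample concentration for 24 hours at 37°C in each medium, both with and without cells, subtracting unspiked controls. Include RPMI with catalase at about 0.5 µM, with 1 mM pyruvate, and with 0.1% BSA. Measure activity and antigen in separate wells against freshly spiked samples.

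Rescue by catalase and pyruvate implicates peroxide, and the cell-free wells tell you whether the medium alone is responsible. Rescue by BSA alone favours a carrier effect. If the spike survives with cells while their own MPO remains poorly active, compare the roughly 90 kDa precursor with the 59 kDa heavy chain on a reducing blot of both media. A shift would support altered secretion, although size won't tell you whether the precursor contains haem.

Add fresh catalase at the start of each 24-hour collection, titrating from 0.5 µM until specific activity plateaus, and another 50 nM at harvest. Your capture and wash will remove it before it can consume the assay's peroxide. I'd use it in serum-free IMDM with 0.1% low-endotoxin BSA, protected from light. If you need RPMI, also add pyruvate and BSA, and shorten the collection to 4 to 6 hours if losses persist. Failing that, go back to serum, which your capture assay already tolerates. Keep the catalase even then, since serum doesn't guarantee protection and your earlier values may also be underestimates. Peroxide damage is irreversible, so the existing RPMI samples are unlikely to regain activity. Don't pool specific activities across these conditions.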